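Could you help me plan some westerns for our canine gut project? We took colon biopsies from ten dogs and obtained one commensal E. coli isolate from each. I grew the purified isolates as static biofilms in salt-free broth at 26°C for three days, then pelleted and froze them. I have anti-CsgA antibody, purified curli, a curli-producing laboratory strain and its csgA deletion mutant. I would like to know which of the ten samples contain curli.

The preparation depends on what surrounds the fibers. When intestinal tissue itself is extracted, curli can resist one formic acid treatment and remain in the gel well, so three rounds of acid, freezing and drying are advisable. Your biopsies only supplied the isolates. What you froze was grown in broth, so use the standard single treatment.

1. Grow the laboratory strain and its deletion mutant under the same conditions as your isolates, and carry both through every step.
2. Thaw the samples, disperse the clumps and take an equal wet mass of each, keeping cells and matrix together.
3. Boil each portion in 500 µL of SDS sample buffer for 10 minutes. Collect the insoluble material at 25,000 × g for 5 minutes and rinse it twice with 500 µL of water. The curli stays in this pellet.
4. Move to a fume hood and mix each pellet into 500 µL of 90% formic acid. Treat some purified curli as well, since SDS alone will not take the fibers apart.
5. Chill the suspensions at −80°C for 1 hour and dry them for 24 hours in a lyophilizer that tolerates acid. Do this once.
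6. Redissolve each residue in 50 µL of 1× SDS sample buffer and clear it at 25,000 × g for 2 minutes.
7. Without boiling, promptly run 20 µL on a gel with a 5% stacking layer and a 12% resolving layer.
8. Transfer, block and probe with your CsgA antibody in the usual way.

Expect monomer at around 15–17 kDa, sometimes with a dimer at about double that size. Provided the purified curli and producer strain give bands and the mutant does not, score the isolates directly. A blank lane means that no curli was detected under this growth condition. These results will describe the cultures, and will not establish what the bacteria were making inside the dogs.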